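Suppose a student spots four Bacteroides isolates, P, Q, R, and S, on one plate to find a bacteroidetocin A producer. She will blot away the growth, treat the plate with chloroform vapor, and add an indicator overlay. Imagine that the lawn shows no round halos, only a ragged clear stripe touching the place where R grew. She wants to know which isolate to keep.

**Does the stripe identify R?**

No. In this assay, bacteroidetocin producers often cause irregular clearing, sometimes far from their spots, so all four remain candidates.

**What should she run next?**

She should test each isolate alone on duplicate plates, alongside a producer-free plate blotted, chloroformed, and overlaid identically.

**How should she decide?**

If the control has gaps, she fixes her technique. No clearing leaves the stripe unconfirmed, while compact zones alone are scored normally. If stray clearing recurs only with one isolate, she credits it and plates it separately thereafter.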